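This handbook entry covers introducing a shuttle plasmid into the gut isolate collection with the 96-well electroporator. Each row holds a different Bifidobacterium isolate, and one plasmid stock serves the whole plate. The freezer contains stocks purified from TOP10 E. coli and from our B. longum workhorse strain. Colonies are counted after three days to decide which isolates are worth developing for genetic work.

Each count arises from DNA entering cells, surviving that isolate's restriction enzymes, and replicating. The stock's methylation therefore affects every row differently, just as it would in separate cuvettes.

1. Use neither freezer stock by default. Workhorse methylation may miss an isolate's restriction sites and possibly attract enzymes that cut methylated DNA. Even in another B. longum, it can perform worse than unmethylated plasmid.
2. Retransform the verified plasmid into dam⁻ dcm⁻ E. coli and purify the screening stock there, because TOP10 also methylates DNA.
3. Where an isolate has its own restriction-deficient derivative with intact methylation, use plasmid from it for later work, since the pattern matches.
4. Test any other donor in the intended isolate, because the size and frequency of the penalty are uncertain. Use one cell batch, equal DNA amounts and triplicate wells, with unmethylated and no-DNA controls.
5. Calculate colonies ÷ (micrograms × fraction plated), and adopt only donors that beat unmethylated DNA.
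6. Treat empty rows as unresolved, since restriction or an incompatible replicon could explain them.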